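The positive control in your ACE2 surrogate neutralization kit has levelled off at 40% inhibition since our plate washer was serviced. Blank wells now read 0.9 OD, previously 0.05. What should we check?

Check the washer first, as it is most likely leaving HRP conjugate in the wells. That adds background everywhere, so even a fully blocked well looks only partly inhibited. For example, 0.9 OD against a negative control of 1.5 gives exactly 40% inhibition, so your positive control is probably fine.

The quickest test is to run blanks and both controls on two sets of strips with the same reagents. Machine-wash one and hand-wash the other, following the kit insert (typically four washes of about 300 µL), then tap dry on clean paper.

If hand washing restores the blanks to about 0.05, check these in order:

- Aspiration may be incomplete because the head height or plate definition changed. Wells should look almost empty after the last cycle, so adjust the height and check the vacuum, tubing and waste bottle seal if liquid remains.
- The program may have been reset. Restore the cycle count, volume and soak time from your previous records.
- Dispensing may be weak because of trapped air or blocked pins. Prime thoroughly, dispense into an empty plate and look for uneven filling. Recurring high rows or columns point to particular pins.
- The lines may be contaminated or connected to the wrong bottle. Check the connections, flush with deionized water and prime with fresh wash buffer. If dispensed buffer turns TMB blue while fresh buffer doesn't, run the manufacturer's decontamination procedure.

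If both sets remain high, make fresh wash buffer in a clean container and check that the TMB is colorless. Use new reservoirs, since traces of conjugate will develop the substrate. Should that fail, try an unopened kit and send technical support the lot number and raw ODs.

Treat runs since the service as invalid and repeat them, because subtracting such a large, potentially uneven blank is unreliable. You can keep testing with hand washing once both controls meet the insert's acceptance criteria.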